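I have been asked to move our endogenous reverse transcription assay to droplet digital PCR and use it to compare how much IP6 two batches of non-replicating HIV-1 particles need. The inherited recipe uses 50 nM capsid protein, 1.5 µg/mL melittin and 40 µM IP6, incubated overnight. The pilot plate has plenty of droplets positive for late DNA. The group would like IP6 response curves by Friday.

Those droplets tell me that nucleotides get in, but I still don't know whether the cores need added IP6. At this particle input, melittin below about 2.5 µg/mL can allow late DNA without it, possibly because leftover membrane protects the core. Both curves could look flat, however precisely I count molecules.

So I'll settle the dose first. Holding input and buffer fixed, I'll run each batch at 1, 2.5, 5, 10 and 20 µg/mL melittin, with and without 40 µM IP6, for 16 hours at 37°C. I also need controls lacking melittin or dNTPs.

I'll measure early and late DNA, then divide late copies with IP6 by late copies without it at each dose. A denominator at the no-dNTP background makes that ratio a lower bound. I want a dose where the ratio has levelled off high and supplemented yield is still strong, probably near 10 µg/mL.

The evidence for the threshold is thin, and our melittin lot or lipid contamination could move it. My own titration will decide the dose for Friday's curves.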